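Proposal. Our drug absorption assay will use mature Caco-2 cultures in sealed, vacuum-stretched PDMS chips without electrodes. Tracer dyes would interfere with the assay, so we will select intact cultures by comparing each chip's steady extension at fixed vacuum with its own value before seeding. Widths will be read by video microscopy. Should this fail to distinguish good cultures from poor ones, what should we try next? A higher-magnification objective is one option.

Review. Differences in wall thickness between chips would ordinarily worry me, but comparing each chip with itself deals with those.

The weakness lies in seeking a soft material through the equilibrium stiffness of the much stiffer structure that carries it. Its share of the load can be too small to resolve, even when its share of the resistance to movement is large. Here the PDMS determines the extension, so intact and damaged cultures will probably look alike. A better objective would chase a tiny signal, and you might abandon mechanical screening while a larger one goes unrecorded.

Try timing the return. Mature epithelium can slow the recoil time constant from about 0.7 s to about 1.0 s, probably because it damps the motion, and the value can sink toward the cell-free one as junctions fail. That offers an integrity screen needing neither dye nor contact. Experience elsewhere is mixed, so validate it before rejecting any culture.

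On pilot chips, confirm that steady strain is linear in pressure. Hold 10% stretch, vent sharply, and film at ten or more frames per second for at least five seconds. Fit an exponential after any initial jump. Include healthy and deliberately damaged cultures, image their junctions, then trypsinize for an hour, confirm removal and remeasure with identical pneumatics. If seeded and stripped chips match, examine tissue maturity and venting speed. Set an acceptance threshold only if healthy cultures exceed the baseline by clearly more than the scatter between releases and chips.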